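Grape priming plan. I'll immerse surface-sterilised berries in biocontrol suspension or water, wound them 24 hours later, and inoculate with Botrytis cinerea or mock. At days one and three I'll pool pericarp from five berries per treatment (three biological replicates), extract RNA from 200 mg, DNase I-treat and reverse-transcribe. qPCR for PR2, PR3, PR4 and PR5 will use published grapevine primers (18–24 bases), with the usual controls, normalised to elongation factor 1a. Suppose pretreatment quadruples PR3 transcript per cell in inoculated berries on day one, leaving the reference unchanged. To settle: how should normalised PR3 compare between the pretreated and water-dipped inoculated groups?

Let's follow the ratio. PR3 transcript per cell rises fourfold while elongation factor 1a stays put, so differences in RNA yield and loading cancel. What could pull our measurement away from that?

We might get primer dimers or unintended products, which would add signal and could compress the difference. To turn fourfold into twofold, a shared background would have to be twice the true PR3 signal in the water-dipped berries. That is unlikely with established primers and a chitinase transcript expressed in wounded, infected tissue. Substantial artefacts should also show in our melt curves or no-template controls.

We also have Botrytis RNA in the extract, and elongation factor 1a is conserved. Could fungal growth inflate our reference, especially in unprotected berries? The grapevine primers would have to amplify the fungal sequence efficiently, and that transcript would have to rival the plant's. One day after inoculation, the fungus should contribute little of the pooled pericarp RNA, so both conditions are unlikely to be met.

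We should therefore see normalised PR3 about four times higher in pretreated, inoculated berries than in water-dipped, inoculated berries on day one. With amplification efficiencies near 100%, that is a ΔΔCt of about −2.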